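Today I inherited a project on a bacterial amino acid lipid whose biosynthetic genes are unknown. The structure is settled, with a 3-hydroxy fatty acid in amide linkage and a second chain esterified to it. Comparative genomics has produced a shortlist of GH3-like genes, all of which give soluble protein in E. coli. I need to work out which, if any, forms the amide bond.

The GH3 annotation matters most, because it implies an enzyme that adenylates free fatty acid. Such an enzyme can be active yet leave no detectable product in E. coli. Substrate shortage is a plausible, unproven explanation, and feeding may fail because imported acids become acyl-CoA. I will therefore screen in crude lysate first.

I also need plain palmitate alongside the expected hydroxy acid, in separate tubes. Following the lipid's structure alone could leave me with a barely visible signal.

For each tube, I will dry 10 µL of 200 mM acid with 100 µL of 0.1% Triton X-100, then sonicate in Tris for 20 minutes. The final 200 µL will contain 100 µL extract (about 1.5 mg/mL protein), 50 mM Tris at pH 8, 5–10 mM ATP, 10 mM MgCl₂ and the amino acid. I will try 1 mM, a guess I should vary.

After 30–60 minutes at 30°C, I will pool replicate Bligh–Dyer extracts for LC-MS. The neutral mass is fatty acid plus amino acid minus 18.011. A hit must be missing from empty-vector lysate and drop without ATP, magnesium or fatty acid.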